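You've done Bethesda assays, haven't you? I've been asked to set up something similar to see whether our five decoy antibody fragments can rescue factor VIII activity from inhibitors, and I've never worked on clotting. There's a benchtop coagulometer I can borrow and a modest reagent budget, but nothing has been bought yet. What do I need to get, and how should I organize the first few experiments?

I haven't run one myself, but the Nijmegen modification of the Bethesda assay should suit you well. You incubate inhibitor with normal plasma, with or without a fragment, then measure the remaining factor VIII.

Buy imidazole-buffered pooled normal plasma, factor VIII deficient plasma containing von Willebrand factor, calibrator and control plasmas, aPTT reagent, 25 mM calcium chloride, imidazole buffer and cuvettes for that coagulometer. You also need a 37°C water bath and an inhibitor. Start with an inhibitory monoclonal your fragments should compete with, plus commercial inhibitor plasma from several individual patients. Deficient plasma goes fastest, so buy enough of one lot.

First, get a reproducible standard curve using doubling dilutions of calibrator from 1:10. Typically, you mix 50 µL each of diluted sample, deficient plasma and aPTT reagent, warm for three to five minutes, then add 50 µL of calcium and time the clot. Aim for duplicates within 5%.

Next, titrate the inhibitor. Heat patient plasma at 56°C for 30 minutes to destroy its factor VIII, then spin it. Mix dilutions equally with normal plasma and incubate for two hours at 37°C, alongside a control with deficient plasma replacing inhibitor. Half the control's activity defines one Bethesda unit per mL. Choose a dilution leaving about 25% for rescue experiments.

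Then test each fragment without inhibitor, since anything that binds factor VIII may itself inhibit it. Finally, try rescue with threefold dilutions from about 1 µM, including an irrelevant fragment and keeping buffer volumes equal. Preincubate each fragment with its target, whether factor VIII or the inhibitor, for 30 minutes. Don't drop a fragment just for failing against the monoclonal, since it may still compete with patient antibodies that bind elsewhere or more weakly. Test all five against several patient plasmas before ranking them, and try a mixture, because patients' inhibitors usually recognize several epitopes.

A chromogenic kit costs more but is better if you need plate throughput or suspect lupus anticoagulant. Either way, thaw plasma aliquots quickly at 37°C and never refreeze them, as factor VIII is labile.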